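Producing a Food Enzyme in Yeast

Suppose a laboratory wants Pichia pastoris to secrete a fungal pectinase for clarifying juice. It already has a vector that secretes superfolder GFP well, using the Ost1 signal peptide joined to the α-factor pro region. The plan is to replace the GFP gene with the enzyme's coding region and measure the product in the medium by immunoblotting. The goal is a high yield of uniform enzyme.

Leader rankings change with protein and host, and laboratories disagree, so test your own case. Build single-copy strains with Ost1 alone, the hybrid and the complete α-factor leader. Immunoblot cells and medium at the intended expression level, and check cleavage by size or mass spectrometry, because the most abundant product may be incompletely processed. Superfolder GFP is a poor guide. It needs the pro region mainly for posttranslational entry into the endoplasmic reticulum, which cotranslational Ost1 bypasses. Even for GFP, the hybrid that suits Pichia trails Ost1 alone in wild-type Saccharomyces cerevisiae, losing more through Vps10.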